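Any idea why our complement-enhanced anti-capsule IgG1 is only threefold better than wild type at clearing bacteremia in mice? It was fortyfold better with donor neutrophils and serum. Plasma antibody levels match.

Most likely human serum magnifies the advantage. Wild-type anti-capsule IgG1 can be weak with human complement yet opsonize well with mouse complement, and in mice it also clears bacteria through Fc receptors on liver and spleen macrophages. A threefold gain is plausible. I would check these in order:

- The species effect may vary by antibody. Titrate both with donor neutrophils in 2.5% human serum and 2.5% fresh serum from your mouse strain, each with a heat-inactivated control. Compare raw uptake and C3 deposition to see whether wild type improves or the mutant weakens.
- The dose may be near saturation. Titrate both down in threefold steps and count blood CFU early, since a fortyfold EC50 shift need not mean fortyfold fewer bacteria.
- Bacteria growing in vivo may carry more capsule, letting wild type cluster adequately. Compare C3 deposition on serum-grown bacteria.

The serum comparison needs no challenge cohort. If the advantage shrinks in mouse serum, plan for smaller effects in mice and judge clinical promise by human whole-blood killing.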